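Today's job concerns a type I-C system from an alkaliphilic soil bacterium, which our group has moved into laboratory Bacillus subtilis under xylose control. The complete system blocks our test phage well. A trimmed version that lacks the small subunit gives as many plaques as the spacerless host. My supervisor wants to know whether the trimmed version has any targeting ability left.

Normal plaque counts can come from cells that still interfere weakly, so these plates cannot settle it. I will induce with xylose first, make three competent batches per strain, and transform them separately with empty, target and escape-mutant plasmids. My score will be log10(empty/target efficiency), less the spacerless host's score, with the complete system as positive control. A consistent drop confined to the target means that activity survives. Support for this assay's greater sensitivity is limited and comes from another system, so I will check that it detects a known weakened control.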